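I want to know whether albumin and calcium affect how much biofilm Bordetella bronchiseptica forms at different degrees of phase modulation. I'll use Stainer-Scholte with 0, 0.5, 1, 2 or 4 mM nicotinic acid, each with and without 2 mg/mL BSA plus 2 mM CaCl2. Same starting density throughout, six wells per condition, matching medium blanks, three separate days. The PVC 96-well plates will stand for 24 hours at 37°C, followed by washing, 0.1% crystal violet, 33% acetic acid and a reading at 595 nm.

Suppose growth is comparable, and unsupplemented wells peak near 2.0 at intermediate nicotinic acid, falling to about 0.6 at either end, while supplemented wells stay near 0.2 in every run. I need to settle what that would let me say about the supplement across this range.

If this result were to mislead you despite good blanks and comparable growth, the step I would go back to is the wash. Neither control can tell whether cells never attached or formed a fragile film or floating aggregates that were then poured away. For washing alone to explain the result, it would have to selectively remove about 90% of the supplemented biomass at the peak and two thirds at the ends, on all three days. Uneven handling is very unlikely to do that. A film that consistently fragile would itself be a real loss of adhesion, and a look at the wells before washing would reveal any substantial pellicle.

The controls also can't see albumin coating the PVC. At 2 mg/mL there is ample protein to cover the plastic, so this could well contribute. It would be a mechanism for reduced biofilm, though, and the reduction would still be real. It matters only if you go on to claim a particular signalling response or the same effect on airway tissue.

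I also considered whether albumin might bind nicotinic acid and simply shift the modulation curve. You have about 30 µM albumin against 500 to 4,000 µM nicotinic acid, far too little to remove most of it. A shift would also tend to move the peak, whereas yours disappears, and it couldn't explain the drop with no added nicotinic acid.

You could therefore say that BSA plus calcium strongly reduces adherent biofilm on PVC at 24 hours at every nicotinic acid level tested from 0 to 4 mM, without a matching loss of growth, and abolishes the peak at intermediate modulation. Taking your values as blank-corrected, the reduction is about tenfold at the peak and threefold at either end. That conclusion belongs to the combination, since the design doesn't separate albumin from calcium.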